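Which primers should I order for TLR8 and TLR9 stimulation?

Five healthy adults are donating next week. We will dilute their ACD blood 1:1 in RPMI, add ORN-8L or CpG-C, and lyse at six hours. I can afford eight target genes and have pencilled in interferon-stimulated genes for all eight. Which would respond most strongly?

Give half those slots to IL1B, IL6, CCL3, and NFKBIA. In your format, both oligonucleotides are likely to drive IL-1/NF-κB inflammation with little or no interferon signature. Expectations from isolated mononuclear cells (PBMCs) can fail because ligand chemistry and sample matrix also matter.

Keep IFIT1, ISG15, MX1, and RSAD2, and score the two sets separately against each donor's unstimulated well. Add R848 as a control, since this small molecule, like R837, does induce interferon in such blood. Labs report mixed results, so first titrate endotoxin-free oligonucleotides in matched blood and PBMCs.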